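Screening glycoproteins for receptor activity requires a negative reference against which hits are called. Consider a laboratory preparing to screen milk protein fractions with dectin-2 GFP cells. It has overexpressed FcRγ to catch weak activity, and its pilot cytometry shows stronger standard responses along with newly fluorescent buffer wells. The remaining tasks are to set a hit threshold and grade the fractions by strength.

Every cell carries glycans, so buffer wells in a sensitized lectin assay probably report self-recognition. A threshold based on them marks activity above ongoing stimulation. Since this is not established for every line, compare 48-hour cultures in 25 mM mannose, 25 mM galactose and normal medium, read after 16 further hours of mock stimulation. Dimming unique to mannose supports it. Before grading fractions, compare the original and sensitized reporters by their maximal mutual information between standard dose and GFP. Greater brightness and a smaller EC50 can conceal poorer discrimination.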